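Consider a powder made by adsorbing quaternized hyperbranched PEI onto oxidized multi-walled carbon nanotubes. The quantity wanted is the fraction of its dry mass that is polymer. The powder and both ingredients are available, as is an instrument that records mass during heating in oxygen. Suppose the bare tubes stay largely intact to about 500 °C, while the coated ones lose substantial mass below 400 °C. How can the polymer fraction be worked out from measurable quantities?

Start with what the balance records. Let w be the polymer mass fraction, and let p and t be the fractions of polymer and tubes lost by 400 °C within the dry hybrid. The total fractional loss is:

L = w × p + (1 − w) × t

One reading cannot separate these terms. The usual treatment takes p as about one and borrows t from bare tubes, which assumes that coating leaves the tubes' behaviour unchanged. A bare run cannot test that assumption.

For these hybrids in oxygen, L is far larger than the bare tubes' loss and the nitrogen-derived polymer content allow. The likely reason is that some nanotube carbon burns with the coating, so that t exceeds its blank value and the excess is credited to w. A sharp loss remains above about 500 °C, but that doesn't prove the early loss was all polymer.

Now choose a quantity that doesn't depend on when each component burns. Nitrogen from the two ingredients adds by mass, so with N as nitrogen mass percentage:

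N_coated = w × N_polymer + (1 − w) × N_tubes

Subtract N_tubes from both sides and rearrange:

Polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes)

The procedure follows from the terms. Wash out unbound polymer so that w describes the coating, and dry the sample because the equation has no term for water. Use elemental analysis to measure N in the coated tubes, the starting tubes and the exact derivative applied, whose nitrogen content depends on quaternization and counterions. The result is a workable estimate, though its accuracy for these materials isn't established.

To test the thermal route, fix w yourself. Combine weighed dry tubes and polymer in water near the expected ratio, dry without washing, and compare the blank-corrected loss with the weighed fraction. A clear excess shows that heating overstates the loading.

Unless that route recovers known loadings, read L qualitatively and take w from the nitrogen balance.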